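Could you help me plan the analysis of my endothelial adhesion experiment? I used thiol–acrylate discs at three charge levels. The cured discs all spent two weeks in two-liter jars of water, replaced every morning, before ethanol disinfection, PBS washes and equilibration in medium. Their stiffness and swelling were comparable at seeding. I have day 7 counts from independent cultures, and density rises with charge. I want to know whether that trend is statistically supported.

A standard analysis will do. Charge can look misleadingly important when gels are only rinsed, probably because retained residues hold back cells on the neutral ones. Your two weeks of water changes already dialyzed every finished disc, so that concern does not apply. Average live density for each formulation within each culture, then fit density against charge with culture as a blocking factor. Check the residuals and report the slope with its confidence interval. A clearly positive slope supports a benefit of charge under your culture conditions.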